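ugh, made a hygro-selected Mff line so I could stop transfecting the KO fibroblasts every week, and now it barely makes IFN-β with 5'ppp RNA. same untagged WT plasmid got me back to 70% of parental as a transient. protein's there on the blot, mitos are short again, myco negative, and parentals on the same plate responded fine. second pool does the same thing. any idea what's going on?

My first suspicion is Mff phosphorylation. Stably expressed WT Mff can become overphosphorylated at its AMPK site, S146 (check your isoform's numbering). That form drives fission but doesn't support MAVS signalling, which fits your short mitos and working transient.

Next is dose, since selection can leave cells with chronically too much or too little Mff. Plasmid DNA can also activate cGAS-STING and raise RIG-I, priming your transients. Last is hygro itself, if it's still in the medium, since it inhibits translation.

Take the pools off hygro for a week, keep them well fed, and blot a dilution series beside parental and a transient for phospho-S146, total Mff, RIG-I and MAVS. Two hours of 2 mM AICAR or 20 µM compound C gives high and low phospho references. Then stimulate parental, KO and both pools, with and without empty plasmid the day before, alongside your usual transient rescue. Include wells without RNA, and measure Ifnb1 and Ifit1 mRNA at six hours.

If the phospho to total ratio is high, stay with transients or make a stable S146A line, with WT, S146D and empty vector controls. S146A escapes AMPK control and may leave mitos long, so judge it by IFN-β.

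If only the Mff level is off, remake the line with a dox-inducible vector and titrate a 24 to 48 hour induction, or pick several clones with matching levels. If empty plasmid restores the pools, it's priming, so try a small IFN-β pretreatment across all lines, washed out before stimulation. If it restores the KO equally, the original rescue wasn't Mff-specific. If drug withdrawal is enough, just assay off hygro.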